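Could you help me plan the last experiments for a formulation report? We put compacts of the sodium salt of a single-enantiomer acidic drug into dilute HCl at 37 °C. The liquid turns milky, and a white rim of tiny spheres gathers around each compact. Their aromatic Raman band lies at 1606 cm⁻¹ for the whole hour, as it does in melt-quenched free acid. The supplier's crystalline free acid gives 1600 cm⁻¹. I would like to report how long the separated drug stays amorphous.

The usual approach is to assign the form by whichever reference band is closer, but that argues only against the crystal you measured. Another polymorph could share the melt's position at 1606 cm⁻¹. It could also grow within the droplets and keep their outline, so your spheres may have crystallized without either observation changing. You need an independent test of order at each place and time.

1. Sample the compact surface, milky liquid and rim separately, say at 2, 10, 20, 40 and 60 minutes. Measure immediately while wet. Log pH, because the salt can neutralize the acid and redissolve the product.

2. Compare whole spectra, including 2850–3100 cm⁻¹, with the salt, crystal and melt. Average about five differently oriented reference crystals, since orientation alters intensities. Shifts or shoulders relative to the melt suggest another form.

3. Most importantly, image every sample by second harmonic generation (SHG), however well its band matches. Crystals of a single enantiomer lack an inversion center and can double the light's frequency, whereas amorphous drug gives no bulk signal. Confirm a narrow peak at half the excitation wavelength to exclude fluorescence.

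4. Overlay SHG with Raman images, using stimulated Raman for speed if available, because leftover salt may also light up. Look both inside and outside the spheres.

5. Rotate the polarization before accepting a dark region, since an unfavorably oriented crystal can be invisible. If you lack SHG, use polarized microscopy or diffraction on wet material.

6. Confirm any suspected polymorph by powder X-ray diffraction, remembering that drying can change it. Repeat with fresh compacts, which may yield different forms.

Report as amorphous only those locations and times with a full spectral match to the melt and no detectable order. Evidence for this misassignment comes from one drug, so only these checks will tell you whether yours is affected.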